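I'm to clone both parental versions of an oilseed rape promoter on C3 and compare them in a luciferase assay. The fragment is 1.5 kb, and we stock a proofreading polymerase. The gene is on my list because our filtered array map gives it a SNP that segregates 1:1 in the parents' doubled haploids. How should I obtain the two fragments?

PCR errors hardly worry me with a proofreading enzyme and so short a target. What bothers me is that my only evidence for two versions comes from a probe working in a genome full of near duplicates. When a target is missing, its relative can probably supply a signal, so absence gets scored as difference. Assays that simply go blank are filtered out.

Here the relative is the A homoeologue. If one parent lacks the C segment, I could loosen the PCR until something amplified, clone the A promoter, and report a difference between subgenomes as one between alleles.

Contrasting calls and 1:1 segregation can come from inside a lost segment, so I'll establish presence first. I'll put the unfiltered markers in physical order and look for neighbours failing together in one parent and the same half of the lines. Then I'll amplify both parents with primers that bind A and C, flanking bases that distinguish them, and Sanger sequence the products. A-only peaks would suggest there is no C copy to clone. With double peaks in both parents and normal neighbours, I'll order C-specific cloning primers.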